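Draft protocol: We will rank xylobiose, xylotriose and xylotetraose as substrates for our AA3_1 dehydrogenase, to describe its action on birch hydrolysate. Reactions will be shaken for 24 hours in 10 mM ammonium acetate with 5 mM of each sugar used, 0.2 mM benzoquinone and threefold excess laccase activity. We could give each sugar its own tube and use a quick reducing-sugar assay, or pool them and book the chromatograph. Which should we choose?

Comments: So little benzoquinone might seem certain to run out, but the laccase regenerates it. More consequential is that separate tubes remove the competition present in the intended application. A ranking obtained without rivals need not hold once they are present.

In hydrolysate all three chains meet the same enzyme, and an AA3_1 dehydrogenase can then favor longer ones more than its constants predict. The cause is unknown, and the evidence covers just one enzyme. If yours shares the tendency, separate tubes would overstate how well xylobiose keeps up.

Neither similar constants nor matching individual time courses guarantee equal consumption, so take the pooled route, with single sugars as controls.

1. Run both in triplicate with your acceptor system.
2. Start near 1 mU of dehydrogenase per micromole, giving the pool three times as much of both enzymes.
3. Sample at 1, 3, 7 and 24 hours, adjusting after a pilot to catch partial conversion.
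4. Quantify every sugar and acid by hydrophilic interaction chromatography, each against its own calibration curve.
5. Rank the sugars by fractional conversion within the pool.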